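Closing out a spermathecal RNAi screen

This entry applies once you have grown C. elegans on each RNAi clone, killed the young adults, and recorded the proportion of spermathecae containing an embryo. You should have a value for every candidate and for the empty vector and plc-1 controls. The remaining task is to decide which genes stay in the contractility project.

1. Promote genes with raised occupancy or embryo fragments, because both suggest disturbed transit.
2. Film the rest before rejecting them. Crawling may help expel embryos, so normal counts can conceal frequent failure in motionless worms, although evidence is sparse.
3. Record early ovulations in at least five animals on 5% agarose with 0.05 µm polystyrene beads, which prevents crawling. Count transits unfinished at 30 minutes as failures.
4. Mount controls identically, because mounting itself can disturb transit.
5. Reject only genes that pass both tests. Unfilmed genes remain unresolved, since counting cannot clear them.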